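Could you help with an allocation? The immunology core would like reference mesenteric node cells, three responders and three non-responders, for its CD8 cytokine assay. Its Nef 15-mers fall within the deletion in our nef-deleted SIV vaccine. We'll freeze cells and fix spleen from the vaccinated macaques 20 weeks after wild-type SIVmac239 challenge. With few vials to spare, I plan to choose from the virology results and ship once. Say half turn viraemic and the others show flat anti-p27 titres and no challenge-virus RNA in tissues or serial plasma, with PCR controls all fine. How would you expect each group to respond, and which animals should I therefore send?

Because the peptides lie within the deletion, the vaccine should not have primed CD8 cells against them, and a specific response would point to Nef made by the challenge virus. The viraemic animals will have seen plenty of that antigen and are likely responders, although unsuitable MHC alleles, early epitope escape or advancing disease could leave some with little response to this limited stretch of protein.

It is tempting to treat the remaining animals as never having seen Nef. Sound PCR controls dismiss assay failure, and serial plasma sampling makes substantial missed viraemia unlikely. Neither excludes a brief, local infection that was cleared or suppressed long before tissues were collected at week 20. Flat anti-p27 titres show only that there was too little additional antigen to boost existing antibody measurably. A small number of infected cells could still prime CD8 cells, whose memory would outlast detectable RNA. Mesenteric nodes drain a major site of early SIV replication, so they are a plausible place to find that memory.

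The apparently protected group could therefore be negative, positive or mixed, depending on whether the vaccine prevented infection or contained it. Virology cannot distinguish these cases, and choosing on that basis risks spending the only shipment on negative references that respond. Fixed spleen cannot settle the matter either, since staining might reveal viral protein but cannot measure cytokine responses to peptides.

The core needs cells with a known functional phenotype, and measuring that costs relatively few cells. Freeze one small extra aliquot of mesenteric node cells per animal at necropsy, then thaw and test it by CD8 cytokine staining with the core's Nef pool, alongside unstimulated and positive-control wells. This spares the main vials and reflects the condition in which they will be used.

Ship three clear responders and three viable, Nef-negative samples that respond to the positive control, whatever their virological group. If either set falls short, hold the shipment until it is filled, using unchallenged macaques for negatives or other wild-type-infected animals for positives, qualified by the same test.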